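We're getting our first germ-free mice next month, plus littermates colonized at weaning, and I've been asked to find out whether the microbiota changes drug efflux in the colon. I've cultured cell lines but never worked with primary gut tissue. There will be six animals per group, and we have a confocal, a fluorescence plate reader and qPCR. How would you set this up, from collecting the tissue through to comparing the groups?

I'd measure rhodamine 123 efflux in fresh everted colon sacs, since organoids may lose the microbial effect in culture. Practise on spare mice first, because eversion takes a gentle hand.

Collect age- and sex-matched animals at the same time of day, alternating groups. Flush each colon with cold, oxygenated Krebs buffer, and save matched pieces for RNA and cryosections. Evert the remainder over a gavage needle and tie two 2 cm sacs, each containing about 100 µL of 10 µM rhodamine 123 plus a red fluorescent dextran to reveal leaks.

Incubate in 3 mL of oxygenated Krebs at 37°C, one sac with vehicle and one with 2 µM elacridar on both sides, balancing proximal and distal positions across mice. Sample the bath every 15 minutes for an hour, and read against standards at about 485/530 nm. Transport per minute per square centimetre, vehicle minus inhibitor, estimates P-glycoprotein activity. If sacs keep leaking, compare rhodamine retention in freshly isolated crypts by confocal.

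Avoid substituting calcein-AM. It needs esterases to become fluorescent, and colonization may induce these, so brighter cells needn't mean less efflux, even with an inhibitor control. If you later try conventional colon organoids, they pump into a closed lumen, so measure inhibitor-sensitive rhodamine accumulation there relative to the epithelium.

Support the transport data with qPCR for Abcb1a, Abcg2 and Abcc3 against two stable reference genes, and P-glycoprotein staining at fixed confocal settings.

Compare one value per mouse using Welch's t-test, with a confidence interval. Six per group will only reveal large effects, so use several cages per group, and confirm germ-free and colonized status from faeces at collection.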